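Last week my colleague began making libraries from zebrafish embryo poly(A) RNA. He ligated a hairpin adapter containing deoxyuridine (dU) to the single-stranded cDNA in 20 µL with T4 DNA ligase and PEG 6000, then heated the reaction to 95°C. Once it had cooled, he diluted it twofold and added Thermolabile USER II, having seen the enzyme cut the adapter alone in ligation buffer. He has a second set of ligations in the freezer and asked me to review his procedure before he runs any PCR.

Adding the enzyme straight to the ligation is the usual way to conserve material, but here it leaves roughly nine tenths of the ligated hairpins closed. His control is misleading because free adapter in buffer does not represent a completed, heated ligation. Closed hairpins amplify poorly, and extra cycles are unlikely to restore the lost complexity. Purifying first costs about a tenth of the product and allows most of the remainder to be cleaved, giving roughly eight times more opened template.

I recommended this procedure for the frozen set.

1. Confirm that the dU lies in the paired stem, where cleavage is better than in the loop.
2. Bring each 20 µL ligation to 50 µL with water.
3. Purify on a silica column that retains short single strands, such as RNA Clean & Concentrator, and elute in 16 µL of water.
4. Add 2 µL of 10× CutSmart buffer and 2 µL of USER II (1 U/µL), and incubate at 37°C for 15 minutes.
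5. Column-purify again to remove most of the short adapter fragments, which could form dimers with primers. This replaces gel purification at this stage.
6. Retitrate the PCR cycles to avoid overamplification.

For a meaningful control, he should take a defined-length cDNA mimic through everything, including heating, and run equal amounts with and without enzyme on a denaturing gel. Using the intact ligated band, cleaved fraction = 1 − (treated intensity / untreated intensity). Usable template is then cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

He should measure recovery separately with a product-sized oligonucleotide, since expectations rest on model oligonucleotides and trace samples may fare worse. The cause of the inhibition is unknown, and neither more enzyme nor a longer incubation has been shown to replace cleanup.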